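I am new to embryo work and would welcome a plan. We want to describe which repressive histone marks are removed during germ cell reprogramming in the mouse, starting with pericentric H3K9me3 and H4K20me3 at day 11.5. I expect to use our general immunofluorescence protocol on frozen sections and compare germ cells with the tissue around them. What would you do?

Add a 30-minute post-fix at 37 °C once the sections are on slides and free of embedding medium. Routine fixation makes both marks seem removed from these germ cells, even with normal staining all around them, when they are really just lower. The added step keeps them visible. Alongside it, give neighbouring sections 10 minutes at room temperature, and use the same germ cell marker and exposure throughout. Check nuclear spreads as well, because some targets escape even extended fixation. Keep a mark off your "removed" list if either method detects it.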